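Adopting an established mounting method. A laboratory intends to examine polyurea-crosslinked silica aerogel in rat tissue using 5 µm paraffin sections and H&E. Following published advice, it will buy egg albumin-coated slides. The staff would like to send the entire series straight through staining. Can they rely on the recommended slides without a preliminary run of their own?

Follow a few trial sections through staining before committing the series. Albumin is the right choice: it holds this aerogel, which adheres poorly to poly-L-lysine, silane and Superfrost and readily detaches early in H&E. However, no coating restores material lost during cutting or transfer. From a block showing implant, mount alternating sections on albumin and routine slides, then dry and stain them together. Examine them before dewaxing and after coverslipping, so that preparation gaps are never mistaken for degradation. Once the albumin sections show aerogel at both inspections, stain the series.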